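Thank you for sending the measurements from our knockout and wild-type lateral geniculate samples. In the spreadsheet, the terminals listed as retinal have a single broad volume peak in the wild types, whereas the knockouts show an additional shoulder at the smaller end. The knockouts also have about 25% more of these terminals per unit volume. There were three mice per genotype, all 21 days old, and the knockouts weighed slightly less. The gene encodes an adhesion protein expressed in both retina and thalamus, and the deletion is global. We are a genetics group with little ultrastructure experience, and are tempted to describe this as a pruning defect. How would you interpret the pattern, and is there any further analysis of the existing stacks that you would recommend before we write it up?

I would describe this as a higher density of terminals classified as retinal, with an excess of small profiles. A pruning defect is possible, but it implies that relay cells retain extra retinal axons, which terminal counts cannot establish.

I would check these explanations in the existing stacks, blind to genotype:

- The small profiles may be misclassified terminals or fragments of larger ones. Have an experienced annotator review about 50 per mouse in 3D for completeness, pale mitochondria and, where resolvable, round vesicles and asymmetric synapses. Dendritic terminals of inhibitory interneurons (F2 boutons) can have similar volumes and pale mitochondria, inflating the count. This varies between preparations, so check terminals of all sizes in both genotypes, excluding any that receive a synapse or arise from a dendrite. Continuity along an axon with an unmistakable retinal bouton is the strongest evidence of retinal origin.
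- They may be immature retinal terminals, since remodelling continues at 21 days and lower weight could reflect delay. Compare bouton clustering and active zones per terminal, although only older animals can distinguish delay from a lasting defect.
- A smaller nucleus may pack terminals more densely, though this would not explain the shoulder. Check whether nonretinal density also rises.

Please also plot each mouse separately, since your sample size is three per genotype and one animal could produce the shoulder.

If the small terminals prove retinal, trace their axons and compare how many contact similar lengths of dendrite, remembering that branches may join outside the stack. A firm pruning claim would need evidence such as recordings of input number at an early and a later age, and assigning it to retina or thalamus would require conditional deletion.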